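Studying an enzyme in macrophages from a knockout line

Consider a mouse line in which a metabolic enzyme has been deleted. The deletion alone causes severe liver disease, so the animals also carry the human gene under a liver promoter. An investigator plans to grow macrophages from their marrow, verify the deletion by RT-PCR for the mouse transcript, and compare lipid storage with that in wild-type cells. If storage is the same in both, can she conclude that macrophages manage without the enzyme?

That conclusion requires the macrophages to lack both versions of the enzyme, and her assay examines only one. A promoter described as tissue-specific can be active elsewhere. In the gut-corrected cystic fibrosis mouse, Cftr(tm1Unc) Tg(FABP-hCFTR), bone marrow-derived macrophages express human CFTR from an intestinal promoter and contain CFTR protein. Genotyping and mouse-specific RT-PCR nevertheless identify them as knockouts. Their normal responses cannot demonstrate that CFTR is unneeded, because the experiment has CFTR on both sides.

The behavior of that strain does not establish what happens in other rescue lines. The liver-rescued line should therefore be examined directly, as follows.

1. Differentiate macrophages from rescued knockouts and wild-type mice under the conditions intended for the lipid assay. Expression must be assessed in the very cells being studied.

2. Extract their RNA and treat it with DNase, because residual transgene DNA can amplify and mimic a transcript.

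3. Perform RT-PCR on both samples together, with primers that recognize the mouse and human transcripts. The wild-type sample shows that the assay can detect expression in macrophages.

4. Run each sample without reverse transcriptase as well. These reactions must be blank before a product is attributed to RNA.

5. Sequence the products. Human sequence in the knockout cells shows that the rescue gene is expressed there.

The outcome determines the donors. Where the macrophages are shown to lack the enzyme from both species, the rescued line is a reasonable choice and the lipid comparison can go forward. Where they express the human gene, adding animals will not repair the comparison, whereas donors without the transgene remove the confound whether or not a storage phenotype emerges. In that event, she should first try marrow from unrescued knockouts, keeping the initial cohort small because of their liver disease.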